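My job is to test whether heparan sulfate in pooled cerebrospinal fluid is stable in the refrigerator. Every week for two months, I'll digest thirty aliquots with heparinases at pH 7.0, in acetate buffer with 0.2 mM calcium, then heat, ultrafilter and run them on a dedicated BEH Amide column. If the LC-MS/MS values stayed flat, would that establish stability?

Storage time and equipment use will rise together here, and my cleanup lets small buffer components through. Anything that acts a little on the equipment at each pass can imitate a trend over time, or cancel one.

The component I distrust is calcium. It probably explains the quick loss of BEH Amide separation that one laboratory reports for such digests. If neighbouring isomers slid into my peak while the real analyte declined, a flat line could hide a loss, and I'd approve too long a storage period.

To keep the column sound, I'll bring each finished digest to 2.5 mM EDTA before its 10 minutes at 95 °C, although heat alone would stop the enzymes. I'll filter through regenerated cellulose, given the polymers that polyethersulfone and polypropylene plates can shed. Each week I'll also run a deep-frozen control, and count flat values as stability only while its isomer resolution is unchanged.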